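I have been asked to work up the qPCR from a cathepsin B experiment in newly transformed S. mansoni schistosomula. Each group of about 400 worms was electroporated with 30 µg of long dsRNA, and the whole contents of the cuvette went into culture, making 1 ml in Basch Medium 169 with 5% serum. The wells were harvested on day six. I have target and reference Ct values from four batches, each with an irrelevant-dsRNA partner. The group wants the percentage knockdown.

My first question is whether these worms had dsRNA around them after the pulse. Such young larvae are silenced mostly by soaking, probably through the gut. An immediate wash would leave only 0–15% knockdown for a gut enzyme like this, or about half for a tegument gene, compared with over 75% from soaking.

Here the whole cuvette went into the well. That makes 30 µg in 1 ml, a full soaking dose, so the ordinary analysis applies.

I will confirm that the primers lie outside the dsRNA region, then subtract reference Ct from target Ct for each sample. Within each batch, treated ΔCt minus control ΔCt gives ΔΔCt. I will average the four values, calculate a 95% t interval with three degrees of freedom, and convert the mean and both limits using 100 × (1 − 2^(−ΔΔCt)).

My report will state that the dsRNA stayed in the culture. Labs have had mixed results on how much a pulse adds, which the group could check with an unpulsed well next time. Today's estimate stands either way.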